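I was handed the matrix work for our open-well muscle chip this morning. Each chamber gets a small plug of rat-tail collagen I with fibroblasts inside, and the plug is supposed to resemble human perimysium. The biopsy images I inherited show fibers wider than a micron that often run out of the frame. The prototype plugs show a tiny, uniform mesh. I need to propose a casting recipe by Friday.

My first thought is to set the chips at 4 °C, but that would probably still undershoot. I need strong crowding during assembly, which means 8 kDa polyethylene glycol at 100% fractional volume occupancy. Our 300 kDa bottle is tempting, yet at equal occupancy it would move me back toward the uncrowded mesh, the finest case. Viscosity may be why.

I get the concentration from occupancy × M / (2.52 × R³). Entering 1, 8,000 g/mol and a 2.5 nm hydrodynamic radius gives me roughly 200 mg/mL. Cubing an assumed radius makes that shaky, so I'll also pilot 150 and 250.

I'll make double-strength stocks in PBS and bring 2.25 mg/mL collagen to pH 7.5. Then I'll combine them equally, add cells and load the chambers. After an hour at 37 °C, they get two PBS washes and medium.

I can't assume a recipe with so little replication transfers to chips. I'll check viability and stiffness, then run reflectance and biopsy images through one ridge detector, treating cropped lengths as minimums. Alignment and density need separate checks.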